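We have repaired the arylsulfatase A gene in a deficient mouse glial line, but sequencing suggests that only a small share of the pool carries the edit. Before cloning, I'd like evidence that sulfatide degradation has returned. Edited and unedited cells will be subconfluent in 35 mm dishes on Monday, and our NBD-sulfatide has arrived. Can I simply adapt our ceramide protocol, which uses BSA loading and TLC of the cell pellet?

Change two things, or you may miss the rescue. First, replace BSA with FuGENE HD, which carries negatively charged sulfatide as it does DNA. Combine 1.5 µL reagent with 5 nmol lipid dissolved in 1.5 µL methanol for each dish. Loading should be about three or four times higher, though that is uncertain for your line, so include BSA dishes. Second, after 6 hours of labeling, a wash and an 18-hour chase, run your TLC on C18-extracted medium, where most products go. Look for more galactosylceramide than unedited cells release.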